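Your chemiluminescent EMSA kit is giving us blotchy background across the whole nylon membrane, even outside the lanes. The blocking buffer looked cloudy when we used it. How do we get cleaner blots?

The cloudy blocking buffer is the most likely cause. Detergent in the blocking and wash buffers can precipitate in the cold, leaving particles and uneven blocking that produce blotches across the membrane. Warm the blocking buffer and wash concentrate to 37 to 50 °C, swirl until completely clear, and make sure they stay clear during use. If a bottle remains cloudy after warming, it may be contaminated and should be replaced.

For a mini blot, block for 15 to 30 minutes in about 20 mL, then incubate with the streptavidin-HRP for 15 minutes at the dilution in your manual. Conjugate aggregates are the next suspect, particularly if you see sharp speckles, so spin the tube for a minute or two and pipette from the top. Mix it into blocking buffer before it touches the membrane.

Larger patches can also come from drying or uneven washing. Give the blot at least four 5-minute washes in 20 mL each, moving it to a clean tray for the first and making sure it floats freely. Handle it by a corner with clean forceps, and keep it wet from blocking onward. After equilibration, cover it evenly with substrate for about 5 minutes, then drain the edge on tissue and wrap it without wrinkles, since pooled substrate can add background.

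Before using more samples, take a blank piece of membrane through detection with the clarified buffers, alongside one that has been through a mock transfer. If both are clean, you're ready to repeat the experiment. If only the transferred piece is blotchy, use fresh transfer buffer, new filter paper and clean sponges, ideally ones never used for Westerns. If both are blotchy, try a fresh pack of positively charged nylon, then replace the conjugate and blocker, sending us the lot numbers if it persists. Avoid substituting milk as the blocker, because its biotin interferes with streptavidin detection.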